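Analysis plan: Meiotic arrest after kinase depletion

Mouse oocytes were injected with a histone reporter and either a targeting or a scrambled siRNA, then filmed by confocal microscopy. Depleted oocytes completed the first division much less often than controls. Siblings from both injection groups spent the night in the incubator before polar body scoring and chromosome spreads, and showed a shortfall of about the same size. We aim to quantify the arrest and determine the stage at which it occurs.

A filmed comparison can mislead when a treatment leaves oocytes less able to withstand illumination or the stage chamber. Equal exposure then harms the groups unequally, which is a concern whenever an arrest has been seen only on the microscope. Here, the siblings in the incubator showed a similar deficit without being filmed. We will therefore compare the movies directly and add no further groups.

The primary outcome will be anaphase entry by the end of the recording, scored blind to siRNA. For each collection day, we will subtract the depleted proportion from the scrambled proportion. We will report the mean difference with a 95% confidence interval, treating days as replicates, and present the sibling counts alongside it.

Each arrested oocyte will be classified by the last stage it reached: intact germinal vesicle, unaligned chromosomes or aligned metaphase plate. Anaphase timing will be plotted cumulatively, with arrested cells kept in the denominator. Segregation errors will be described separately, since the oocytes that divide are a selected subset.

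We will report the reduction in division as an effect of the siRNA treatment.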